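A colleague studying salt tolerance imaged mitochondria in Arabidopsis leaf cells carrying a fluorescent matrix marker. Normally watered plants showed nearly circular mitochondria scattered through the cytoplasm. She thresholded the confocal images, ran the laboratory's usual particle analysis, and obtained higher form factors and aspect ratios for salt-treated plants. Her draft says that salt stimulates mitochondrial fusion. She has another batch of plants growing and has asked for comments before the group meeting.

A nearly circular mitochondrion already sits at the bottom of the form factor scale, so almost any change in its outline raises the score. Perimeter²/(4π × area) equals 1 for a circle and 2 for two equal circles in contact. Division can therefore look like fusion in her spreadsheet. Aspect ratio rises for the same shapes, and confocal resolution of roughly 200–250 nm can conceal the gap between fragments.

The draft needs the following work, of which the third step matters most.

1. Confirm that control scores cluster near 1. If so, the increase shows only a loss of roundness.
2. Find the high scorers in the original images and sort them into smooth tubules, budded forms, dumbbells and clusters.
3. Obtain an independent measure of size. Fix leaves from several plants per treatment for transmission electron microscopy, and image matching leaves that same day. Begin with about 100–150 mitochondria per treatment, recording the maximum Feret diameter, or the distance between the two farthest points on each profile. Examine entire distributions as well as plant means, because a thin section seldom follows an organelle's long axis.
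4. Let size determine the interpretation. A raised score with smaller profiles favors fragmentation. A raised score with longer profiles and uninterrupted tubules favors elongation.
5. If mitophagy is suspected, check for lost membrane potential, mitochondria within autophagic compartments, increased autophagic flux and reduced mitochondrial mass, for example by citrate synthase activity.
6. Revise the claim. At present she can report reduced circularity, which may reflect elongation or budding. Smaller profiles would justify "consistent with fragmentation." Saying that salt speeds up either fusion or fission requires time-lapse imaging.

Biological support for the reversed reading is sparse and comes from human macrophages, where budding was not followed directly. The geometric ambiguity applies equally to her leaves, but only her own measurements can show which way these mitochondria changed.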